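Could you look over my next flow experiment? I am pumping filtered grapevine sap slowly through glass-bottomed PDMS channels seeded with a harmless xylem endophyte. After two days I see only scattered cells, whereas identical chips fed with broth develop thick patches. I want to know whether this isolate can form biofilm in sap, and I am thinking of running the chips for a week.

Change the surface first. Bare channels lack the vessel's cellulose-rich wall, so a capable colonizer can look negative in sap.

Couple dopamine to carboxymethyl cellulose using DMTMM, dialyze, and freeze-dry. Dissolve at 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Fill the channels, leave overnight at 37°C, and rinse three times. Compare percentage coverage in coated and bare chips at identical sap flow, with cell-free controls for both.

Coverage on glass may rise severalfold. Evidence is thin, so let this comparison decide for your isolate.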